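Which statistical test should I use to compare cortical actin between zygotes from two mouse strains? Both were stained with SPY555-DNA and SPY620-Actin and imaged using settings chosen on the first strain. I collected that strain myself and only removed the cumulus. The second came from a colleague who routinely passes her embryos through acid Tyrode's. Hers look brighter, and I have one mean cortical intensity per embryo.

No test can separate strain from preparation here. Acid Tyrode's removes the zona, which reportedly increases zygote labeling markedly, small as these dyes are. Your settings may also have saturated her embryos.

Repeat with both strains handled together: use acid just until the zona dissolves, wash immediately through KSOM, and then stain. Reset exposure on the brightest zona-free group, leaving headroom, before comparing background-subtracted intensities. There is no established correction factor, only one laboratory's qualitative report. To gauge the effect yourself, include intact siblings from one strain at the same unsaturated settings.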